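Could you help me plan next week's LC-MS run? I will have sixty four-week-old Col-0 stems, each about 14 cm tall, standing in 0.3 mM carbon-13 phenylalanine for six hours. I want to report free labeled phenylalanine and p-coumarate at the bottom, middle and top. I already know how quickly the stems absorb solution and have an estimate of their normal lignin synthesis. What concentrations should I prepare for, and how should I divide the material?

Label fed through a cut stem falls steeply just above the base, even though endogenous pools are uniform. Expect both labeled compounds to be roughly 20–30 times lower beyond the first 2 cm, most likely because that lignifying region captures and uses incoming phenylalanine.

Don't set the range from uptake minus normal lignin synthesis. Feeding appears to boost consumption, and much of the label has no known destination, so you could overstate upper free phenylalanine a hundredfold.

Cut under water, leave the cauline leaves on, and feed in Murashige and Skoog medium. Spend ten stems on a pilot, pooling rinsed 2 cm segments by position. Expect basal labeled phenylalanine in the tens of nmol/g and only a few nmol/g higher up. Upper standards spanning 0.2–100 nmol/g should also cover unlabeled phenylalanine. For p-coumarate, start near one-thirtieth of its own basal value.

The evidence for these ratios covers few conditions, so revise both curves from the pilot. Then make five replicates of ten stems, always keeping the basal 2 cm separate.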